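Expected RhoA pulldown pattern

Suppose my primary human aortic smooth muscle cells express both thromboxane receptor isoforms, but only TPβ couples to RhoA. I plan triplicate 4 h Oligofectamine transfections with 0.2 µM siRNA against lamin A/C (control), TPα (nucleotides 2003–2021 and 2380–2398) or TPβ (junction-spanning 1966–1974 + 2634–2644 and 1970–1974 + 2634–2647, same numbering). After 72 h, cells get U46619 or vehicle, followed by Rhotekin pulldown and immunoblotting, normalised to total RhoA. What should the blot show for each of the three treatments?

I first want to know whether these siRNAs can distinguish two transcripts of one gene. The TPβ junction joins 1974 to 2634, so both TPα targets lie in the segment removed from mature TPβ mRNA. Because siRNA acts mainly on cytoplasmic mRNA, they should spare TPβ. In the other direction, TPα contains both halves of the junction, but far apart. The second TPβ siRNA has a 14-nucleotide continuous match, so I can imagine some TPα suppression. Even substantial suppression would leave this blot unchanged, though, because TPα is assumed not to couple to RhoA.

Next I consider the control, since lamin A/C is not inert. Depleting it can alter nuclear mechanics and cytoskeletal tension, which might shift basal RhoA activity. To spoil the comparison, it would have to nearly abolish or saturate an acute receptor-driven response, and I think that unlikely.

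What about the remaining handling? Oligofectamine and 0.2 µM duplex can stress primary cells, but the exposure is brief, shared by all groups and followed by about three days of recovery. The culture surface, medium and dilute vehicle are also matched. U46619 activates both isoforms, as intended, and Rhotekin beads also capture RhoB and RhoC, which a RhoA-specific antibody excludes. Slow or warm lysis would lose GTP-bound signal across all lanes. None of these should create an isoform-specific pattern.

I therefore expect weak active RhoA bands in all three vehicle lanes. U46619 should give a clear increase with lamin A/C siRNA, a similar increase with TPα siRNA, and a much smaller increase with TPβ siRNA. That last response should approach baseline if knockdown is efficient, although some residual activation is likely in primary cells. Total RhoA should be similar throughout.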